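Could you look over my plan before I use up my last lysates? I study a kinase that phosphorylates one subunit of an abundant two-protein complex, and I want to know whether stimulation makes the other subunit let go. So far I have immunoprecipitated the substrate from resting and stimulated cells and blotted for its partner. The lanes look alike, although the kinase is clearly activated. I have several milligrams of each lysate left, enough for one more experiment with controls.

Reporting that the complex stays intact would claim more than your blot can show. A substrate antibody samples all the complexes, including those the kinase is not touching. If a fraction f is kinase-bound and a proportion d of those lose the partner, your band drops by about f × d. Losing half from a bound pool of 1% changes it by an invisible 0.5%.

Spend the remaining lysate on pulling down the kinase.

1. Choose an antibody against total kinase, so that you capture it in both conditions, and check on an aliquot that the interaction survives your buffer.
2. Precipitate from both lysates, with IgG controls.
3. Blot inputs and eluates for kinase, substrate and partner, exposing the faint eluates separately.
4. Calculate partner/substrate and substrate/kinase.

If the first ratio falls while the second and the inputs hold steady, the bound complexes have changed composition. If both subunits fall together, the kinase is just binding less complex. A lower ratio could also mean that the active kinase prefers substrate already lacking its partner, so word your conclusion accordingly.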